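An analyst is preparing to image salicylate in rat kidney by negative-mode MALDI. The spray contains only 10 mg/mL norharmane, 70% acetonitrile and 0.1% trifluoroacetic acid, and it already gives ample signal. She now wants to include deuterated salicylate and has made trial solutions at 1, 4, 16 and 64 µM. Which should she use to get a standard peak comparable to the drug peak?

Rejecting this series as too coarse would waste sections. Close spacing and crystal inspection matter when millimolar peracetic acid alters norharmane crystallization, helping near 5 mM but hurting by 10 mM. This spray contains no oxidant, and the standard reaches only about a thousandth of the matrix's 60 mM concentration.

The coating should therefore stay the same, giving intensity ≈ k × concentration below saturation. A proportional response has no narrow peak to skip. Spray the fourfold series on kidney, estimate the slope k, and choose the level nearest the typical drug intensity divided by k.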